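Two yeast strains can both grow without uracil even though one is much worse at splicing the reporter RNA needed to make it. A little correctly spliced message supports a colony, so with a moderately efficient reporter, the plate conceals a difference that a protein blot shows clearly.

Bloodstream trypanosomes likewise keep multiplying after losing most of the enzyme that maintains their mitochondrial voltage. Even a voltage-sensitive dye looks normal, apparently because the enzyme is in large excess. Both tests are satisfied by a small share of normal activity.

Exercise.

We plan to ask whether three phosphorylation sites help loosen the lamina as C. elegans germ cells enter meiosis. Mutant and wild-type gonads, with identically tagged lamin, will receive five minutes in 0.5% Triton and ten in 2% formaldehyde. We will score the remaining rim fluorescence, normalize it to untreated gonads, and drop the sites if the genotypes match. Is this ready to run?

Solution. The decision rests on one outcome that a weakened process might still deliver. Lamin removal corresponds to growth, and phosphorylation to the spliced message or enzyme. The remaining sites may permit full extraction, so useful sites could be discarded.

Extraction does miss partial defects: a two-site mutant extracts much like wild type, yet largely lacks the normal fall in rim-to-interior lamin ratio at meiotic entry. Revise the plan so that untreated gonads supply this ratio as a main readout. In single equatorial confocal planes, divide rim by interior intensity, subtracting background from both. For each gonad, divide the transition-zone mean by the mitotic mean. Wild type should fall below 1, and a mutant shifted toward 1 implicates the sites even when extraction looks normal.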